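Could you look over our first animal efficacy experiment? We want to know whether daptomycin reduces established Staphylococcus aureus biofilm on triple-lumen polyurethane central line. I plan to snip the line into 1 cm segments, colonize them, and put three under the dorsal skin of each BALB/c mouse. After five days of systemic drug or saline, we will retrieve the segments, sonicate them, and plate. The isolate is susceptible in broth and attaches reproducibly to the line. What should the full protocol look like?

Most people implant the segments whole, as you propose, and that can make an active antibiotic appear inactive. A buried segment has no flow, and its channels fill with host tissue and immune cells that probably restrict drug entry. The sonicator still recovers the bacteria inside, so treated counts drift toward saline counts. You could lose the entire effect.

I would proceed as follows, taking most care over the first and third steps.

1. Split each 1 cm segment along its length while it is still sterile. One cut can miss a channel in your line, so inspect all three and open any that remain enclosed. Keep the pieces the same size.
2. Leave them in serum overnight, add about 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Plate a few extras to verify uniform attachment.
3. Insert each piece with its exposed channels pointing down, in direct contact with the underlying tissue. Before closing, correct any that have rolled or stacked. Do the same in saline mice.
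4. Find when untreated counts plateau and begin dosing then. Day three is a first guess, but it derives from dexamethasone-immunosuppressed mice.
5. Pilot a reference drug against vehicle. For S. aureus alone, use intraperitoneal vancomycin at 55 mg/kg twice daily for five days. If it fails, investigate access before blaming tolerance.
6. In the main experiment, collect one group just before dosing so you can tell killing from arrested growth. Note orientation and plugging at every retrieval.
7. Average log10 CFU within each mouse. The log reduction is the saline group mean minus the daptomycin group mean. Repeat on separate occasions.

How much splitting helps is poorly established, and adding whole segments to both pilot arms would let you check. Describe any reduction as activity against tissue-exposed biofilm, since it does not demonstrate clearance of an intact line.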